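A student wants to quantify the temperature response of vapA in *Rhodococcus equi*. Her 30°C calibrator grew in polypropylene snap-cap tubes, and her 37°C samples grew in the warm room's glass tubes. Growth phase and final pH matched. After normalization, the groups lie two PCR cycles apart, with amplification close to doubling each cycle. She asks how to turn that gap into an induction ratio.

Each doubling of transcript removes one cycle. If the calibrator's vessel multiplies expression by P, then observed gap = true gap − log₂(P).

Certain plastics can lift vapA dozens of times at 30°C. Supposing P were 64, six cycles would vanish, and a 256-fold response would read as fourfold. Her gap alone cannot separate the two unknowns.

Nor can she borrow a correction, because P varies between lots and is sparsely documented. She should make P one by regrowing everything, starters included, in glass. Parallel 30°C cultures in her snap-caps will reveal that lot's contribution.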